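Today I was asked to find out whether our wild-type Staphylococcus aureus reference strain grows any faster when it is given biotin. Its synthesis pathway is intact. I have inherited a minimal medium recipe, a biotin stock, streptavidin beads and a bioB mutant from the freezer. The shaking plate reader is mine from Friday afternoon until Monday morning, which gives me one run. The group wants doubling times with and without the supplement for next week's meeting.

Most people would run both cultures at 37°C, where the organism grows best. I could easily get identical curves that way and wrongly report that biotin never helps. Making a vitamin has a cost, but that cost need not limit growth at the optimum. At 30°C, supplied biotin may take about a third off the doubling time. Adapting the membrane to cooler conditions might raise demand, since fatty acid synthesis needs biotin, though that explanation is unproven.

1. I will spend my single run at 30°C. This is the choice that matters most. With more bookings, I would pilot both treatments below, at and above the optimum.

2. I will treat the medium with streptavidin and remove the beads, because a few nanomolar of stray biotin could erase the contrast.

3. I will wash an overnight rich-medium culture once and dilute it to OD600 0.0001. Starvation passages should be unnecessary. A heavier inoculum would finish sooner but carry over more biotin, so it would need testing first.

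4. I will compare zero with 4 nM biotin in a shaken 48-well plate, using 500 µL per well and reading every 15 minutes. That format is simply a workable choice. Blanks and the mutant go in too, and the mutant should grow only with biotin.

5. I will budget for the slower culture using time = lag + doubling time × log2(target OD/starting OD). Assuming four-hour doublings, reaching 0.05 takes about 36 hours plus lag, so I need around 40 hours.

6. I will fit ln(blank-corrected OD) against time over each exponential phase and report ln2/slope, with the temperature and medium.

Results elsewhere are mixed, so I must confirm any effect in independent repeats. If the mutant behaves but the wild-type curves coincide, I will request another temperature before starving the cells or declaring no benefit.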